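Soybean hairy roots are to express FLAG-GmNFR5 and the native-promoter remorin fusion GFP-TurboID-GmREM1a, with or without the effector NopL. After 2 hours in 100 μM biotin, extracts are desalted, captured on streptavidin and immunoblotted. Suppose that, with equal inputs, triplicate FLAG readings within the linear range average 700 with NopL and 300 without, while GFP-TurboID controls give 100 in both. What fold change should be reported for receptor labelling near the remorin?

The tag sits on the remorin's N-terminus, which matters because a bulky fusion could misplace the bait and label the wrong neighbours. Remorins anchor to the plasma membrane through their C-terminus, however, and that end remains free, while the native promoter limits overexpression. The same fusion is used in both conditions, and even without NopL it labels the membrane receptor three times as strongly as the control does. Mistargeting is therefore an unlikely explanation for the increase.

Subtracting the GFP-TurboID background gives 600 with NopL and 200 without. Report a **threefold increase in background-corrected GmNFR5 labelling** near GmREM1a. The raw ratio, about 2.3, understates the change because both readings include nonspecific labelling.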